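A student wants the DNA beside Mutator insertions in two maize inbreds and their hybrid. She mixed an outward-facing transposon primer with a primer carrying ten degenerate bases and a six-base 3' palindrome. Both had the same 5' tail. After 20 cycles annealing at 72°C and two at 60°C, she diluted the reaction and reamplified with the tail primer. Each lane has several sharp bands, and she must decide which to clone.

**1. What are the bands likely to be?**

They should be transposon junctions. Counting genomic sites would suggest products with the degenerate primer at both ends, but that assumes efficient priming. At 0.5 µM, each of its million variants is present at only 0.5 pM. A junction, already enriched by linear copying, needs one rare priming event, whereas background needs two.

**2. Should she strengthen faint bands with ten cycles at 60°C?**

No. The number of permissive cycles is her main control over specificity. With priming probability p, junctions rise as p and background as p², so extra opportunities favor background. She should use one to three, and never more than five.

**3. How should she confirm her reading?**

She should run round one with each primer alone and with both, then reamplify all three. If only the pair gives sharp bands, she can clone without nesting. Transposon sequence should continue past the primer into the flank, and the hybrid should show its parents' bands. These checks matter because the mechanism is inferred.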